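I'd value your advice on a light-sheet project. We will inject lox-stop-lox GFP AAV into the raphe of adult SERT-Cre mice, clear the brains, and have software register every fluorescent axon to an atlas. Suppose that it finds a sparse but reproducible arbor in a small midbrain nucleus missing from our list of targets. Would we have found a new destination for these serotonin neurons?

Most people would first verify the segmentation and check that the raphe cell bodies contain serotonin. Both checks could pass with the arbor still unidentified. Your vector can make GFP without Cre, and largely specific raphe injections still yield some axons without serotonergic staining, probably partly through leak into long-range neurons. A light sheet records those axons along with the rest, and repeating the injection can repeat the stray labeling. You would have a candidate target.

Here is how I would test it.

1. Reserve some injected brains for sectioning, and cut through this nucleus and every other field you intend to claim.
2. Apply chicken anti-GFP (1:1,000) and goat anti-SERT (1:5,000) for 48 hours at 4°C.
3. Acquire confocal stacks with a 63×/1.4 lens at one Airy unit. Look for SERT continuing along the green fiber over successive planes.
4. Verify that surrounding serotonin axons stain equally deep, and keep GFP-only fibers in a separate, unconfirmed layer of the atlas.

Announce the new serotonergic destination only if the arbor itself carries SERT.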